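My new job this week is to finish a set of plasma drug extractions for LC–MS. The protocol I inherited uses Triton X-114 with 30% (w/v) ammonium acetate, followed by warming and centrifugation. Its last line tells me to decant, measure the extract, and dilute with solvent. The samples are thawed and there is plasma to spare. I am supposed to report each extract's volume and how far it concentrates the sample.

I doubt that pouring alone will do it. At 30% salt, the surfactant can end up sandwiched, and the aqueous layer below it would remain, swelling my volume reading and lowering the apparent preconcentration. This pattern hasn't been established for every recipe, so I'll spin a spare sample and look for the thick phase. If it is in the middle, I'll pour away the liquid above, then reach the tube bottom with a microsyringe and ease out the liquid below. What remains is the extract I should measure and dilute.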